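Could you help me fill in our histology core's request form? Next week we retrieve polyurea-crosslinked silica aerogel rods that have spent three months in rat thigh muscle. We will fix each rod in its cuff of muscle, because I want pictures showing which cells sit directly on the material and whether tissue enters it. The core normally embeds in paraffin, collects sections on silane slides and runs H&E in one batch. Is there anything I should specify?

Write "egg albumin-coated glass slides, no substitutions" on the form. Your rods should come through processing and sectioning, but the slices readily lift off silane early in staining, as they do from poly-L-lysine and Superfrost. The default service would probably give you muscle around a hole, possibly stripped of the very cells you want to photograph. Albumin can keep the aerogel in place through H&E and coverslipping.

Then work in this order.

1. At retrieval, note whether each rod is present, measure it and describe its condition. You can then trace a later absence to preparation.
2. Have the core embed in paraffin and cut at 5 µm, with extras, as an even slice may take several tries. Polymethylmethacrylate embedding with plastic slides also holds the implant, but the plastic's refractive index would spoil your images.
3. Supply an unimplanted rod, and ask for one section of it and one tissue section to be stained ahead of the batch. Support for albumin is thin, so confirm that it works in their hands.
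4. Examine both before dewaxing and again once coverslipped. Aerogel absent at the outset points to cutting or transfer, while aerogel that vanishes in between points to adhesion. Proceed when it stays put.
5. Tell your reader which coating was used and provide the control. Even unimplanted aerogel picks up stain and may show striations, dark patches and unfocused areas.
6. If any slides come back with holes, request recuts on albumin. Failing that, grade the muscle and list the rod area and any torn interface as not assessable. A hole alone shows neither breakdown nor a cyst.

Finally, the pores are nanometers wide, below what a light microscope resolves. You can describe tissue touching the rod, but that does not demonstrate growth into its pores.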